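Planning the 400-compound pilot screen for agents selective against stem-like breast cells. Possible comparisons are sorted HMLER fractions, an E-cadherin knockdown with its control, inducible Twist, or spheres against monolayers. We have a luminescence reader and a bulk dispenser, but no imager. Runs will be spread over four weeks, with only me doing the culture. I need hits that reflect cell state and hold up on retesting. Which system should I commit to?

I'd commit to the E-cadherin knockdown and its matched control in HMLER. The state is stable, one person can grow enough cells, and both lines suit a bulk dispenser and CellTiter-Glo.

Bank both upfront and thaw matched vials for each run, checking E-cadherin and CD44/CD24. Start with about 1,000 cells in 40 µL in white 384-well plates, dose the next day at 1 and 10 µM in duplicate, and read at 72 hours. Always run both lines together, with DMSO, staurosporine and salinomycin controls, and aim for Z′ above 0.5. Include a reading at dosing, because unequal growth rates are a major source of false selectivity.

The other systems are more useful afterwards:

- Inducible Twist is the best confirmation, since it helps exclude hairpin and line artefacts. Include an inducer-only control. It's also my fallback if the knockdown proves unstable.
- Sorted fractions test naturally arising states. One sort can last about a month grown attached in DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone. Avoid expanding them in serum-free mammosphere medium, where attached stem-like cells can differentiate and non-stem cells die. Stability varies between labs, so follow CD44/CD24 for two weeks before relying on them, then weekly.
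- Spheres provide a functional test for finalists, although comparing them with monolayers confounds state with medium and drug penetration.

Retest hits from fresh powder in eight-point curves, and advance those with at least threefold selectivity that also hold up in a second system.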